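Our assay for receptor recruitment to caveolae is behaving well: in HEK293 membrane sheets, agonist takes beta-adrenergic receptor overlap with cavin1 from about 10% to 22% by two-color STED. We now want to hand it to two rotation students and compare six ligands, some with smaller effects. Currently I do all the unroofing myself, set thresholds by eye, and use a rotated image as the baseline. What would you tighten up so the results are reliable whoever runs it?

First check that the rise is caveolar. Activated beta-adrenergic receptors, especially beta2, enter clathrin-coated pits, which often adjoin caveolae, so STED overlap can beat a rotated or randomized baseline without caveolar recruitment.

Add clathrin as a third color and score caveolae near and far from it separately. Try 100 to 150 nm from the clathrin edge, varying this unvalidated cutoff. Trust a rise that persists away from clathrin and exceeds the overlap of dynamin2, a clathrin-associated reference. Otherwise it's unproven without correlative EM.

Next, replace the thresholds set by eye, which could shift overlap as much as a weak ligand does. Write one script with a fixed detection rule relative to background, tune it, and lock it. Score the fraction of cavin1 spots with receptor within about 80 nm, with samples coded before imaging.

Rotation can move spots off the sheet and underestimate chance overlap. Instead, randomize receptor positions within each sheet's mask about 100 times and report the excess over chance. Record both spot densities too, since internalization can change the fraction without recruitment.

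Standardize unroofing by fixing confluence, probe height, pulse settings and time to fixation, and agree on sheet acceptance criteria using an independent membrane stain. Keep imaging settings constant and check channel alignment each session.

Have each student reproduce the confirmed shift on three separate days. Then have both run all six ligands at saturating concentrations and a fixed time, with vehicle and reference agonist in every batch. Splitting ligands between students would confound ligand with operator.

Treat each independent preparation as one replicate, with about 10 to 15 sheets per condition. Start with four to six preparations, but use the training runs' variation to calculate what your smallest worthwhile effect needs.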